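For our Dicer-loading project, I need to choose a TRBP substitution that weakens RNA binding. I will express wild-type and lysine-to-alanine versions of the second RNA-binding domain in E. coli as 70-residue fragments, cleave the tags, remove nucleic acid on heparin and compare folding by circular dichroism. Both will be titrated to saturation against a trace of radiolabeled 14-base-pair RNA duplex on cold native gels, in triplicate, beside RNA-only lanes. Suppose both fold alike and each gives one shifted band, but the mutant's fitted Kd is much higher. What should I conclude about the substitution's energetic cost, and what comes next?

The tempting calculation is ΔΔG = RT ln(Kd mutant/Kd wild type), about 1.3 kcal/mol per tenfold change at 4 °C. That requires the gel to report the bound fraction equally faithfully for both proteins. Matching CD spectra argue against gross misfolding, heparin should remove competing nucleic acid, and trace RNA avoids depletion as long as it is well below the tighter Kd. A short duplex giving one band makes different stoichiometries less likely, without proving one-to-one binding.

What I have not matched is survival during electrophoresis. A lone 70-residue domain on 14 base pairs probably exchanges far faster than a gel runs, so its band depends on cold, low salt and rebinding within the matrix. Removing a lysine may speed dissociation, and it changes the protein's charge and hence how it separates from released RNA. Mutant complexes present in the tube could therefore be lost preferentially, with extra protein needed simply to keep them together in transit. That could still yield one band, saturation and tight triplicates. That possibility accompanies any gel shift, so what matters is whether this comparison gives me a particular reason for distrust. The proteins are matched, untagged single domains, with no other domains to change how they assemble, and the RNA is about one footprint long. Both reach saturation as one discrete band under the same conditions. Those facts support treating the curves as the same binding reaction at two affinities. As a precaution that costs nothing, I will count any signal trailing above free RNA as bound, so that complexes which separate partway through the run are still included.

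I will therefore accept that the substitution weakens binding and convert the Kd ratio to ΔΔG at the incubation temperature, taking the error from the replicate log Kd values. This is a gel-based estimate for the fragment on this duplex, and the intact protein may lose a different amount. The next step is to build the full-length mutant and compare its RNA binding and Dicer loading with wild type.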